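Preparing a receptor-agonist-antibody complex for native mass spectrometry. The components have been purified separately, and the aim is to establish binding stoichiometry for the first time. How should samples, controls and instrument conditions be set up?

Measure each component alone, then the pairs, then the full mixture.

1. Exchange proteins into 200 mM ammonium acetate, pH 7, adding compatible detergent at twice its CMC for membrane receptors. Deglycosylate if heterogeneity obscures agonist binding.
2. Titrate 2 µM receptor with 0.5 to 4 antibody equivalents and 5 to 50 µM agonist. Fab avoids IgG crosslinking.
3. Compare both addition orders and two incubation times, since antibody can trap or exclude agonist.
4. Include an isotype antibody and an unrelated protein to reveal nonspecific association.
5. Start nanospray near 1.2 kV with high m/z transmission, calibrating with caesium iodide. Increase activation gradually, because agonist can leave before the peaks sharpen.

Confirm antibody stoichiometry by mass photometry, and use ITC or radioligand binding if agonist occupancy remains unresolved.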